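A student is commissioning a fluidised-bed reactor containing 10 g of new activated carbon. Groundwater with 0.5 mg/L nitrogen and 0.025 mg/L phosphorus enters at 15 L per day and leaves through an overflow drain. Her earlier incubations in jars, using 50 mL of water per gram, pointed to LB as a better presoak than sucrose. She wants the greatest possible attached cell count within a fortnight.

Cell counts on preloaded carbon reflect the total minerals delivered during growth, which depends on water volume as well as concentration.

Question 1. How much does each vessel supply?

Multiply concentration by the volume received per dry gram. A jar provides 0.025 mg nitrogen and about 0.001 mg phosphorus. Over eight days the reactor receives 15 × 8 ÷ 10 = 12 L per gram, providing 6 mg and 0.30 mg respectively.

Question 2. Which presoak should she choose?

She should choose sucrose, at 24 mg per gram. That load needs at most roughly 1.2 mg nitrogen and 0.26 mg phosphorus, which the reactor supplies and the jars cannot. LB's own nutrients explain its advantage in jars. With minerals continually arriving, firmly adsorbed sucrose can outgrow it severalfold.

Question 3. When should she collect, and what should she verify?

She should collect near day eight, since the gain is temporary. Evidence is limited to one groundwater, and fluidisation may dislodge cells, so she should compare both presoaks under flow, counting identically sonicated samples per dry gram.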